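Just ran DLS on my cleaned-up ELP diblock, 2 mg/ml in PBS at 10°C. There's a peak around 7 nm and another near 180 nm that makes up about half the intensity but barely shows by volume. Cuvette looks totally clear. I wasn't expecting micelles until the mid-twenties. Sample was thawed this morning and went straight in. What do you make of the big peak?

It's most likely a trace of aggregate left over from freezing and thawing, with the 7 nm peak being your free chains. Scattering per particle rises roughly with the sixth power of diameter, so a tiny fraction of the mass at 180 nm can supply half the intensity while the cuvette looks clear. Micelles are usually tens of nanometres across and would show substantially by volume.

I'd leave it on ice for 30 to 60 minutes, spin at about 16,000 g for 10 minutes at 4°C, and pass it through a chilled 0.1 µm low-binding filter, as 0.22 µm may let these through. Equilibrate for 10 minutes at 10°C and measure again.

- If the peak disappears and the concentration holds, it was trace material and you can carry on.
- If filtered PBS shows it too, suspect dust or the cuvette.
- If it grows back, the chains may be associating. Try 0.5 mg/ml at 4°C, and add 1 mM TCEP if there are cysteines.

Then ramp in 1 to 2°C steps. Real micellisation should give a sharp rise in count rate as the 7 nm peak gives way to a larger one, reversing on cooling. A small residual 180 nm peak won't spoil that, but follow the distributions, because it will skew the Z-average.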